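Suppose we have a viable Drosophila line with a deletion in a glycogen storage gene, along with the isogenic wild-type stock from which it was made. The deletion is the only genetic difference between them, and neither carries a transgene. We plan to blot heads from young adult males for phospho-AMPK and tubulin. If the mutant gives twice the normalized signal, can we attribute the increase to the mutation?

The right comparison follows from what goes into each band. Write the normalized signal as the baseline for that genetic background, multiplied by any effect of the tools used to disrupt the gene, multiplied by the effect of the mutation or knockdown itself.

The middle factor matters in neuronal RNAi. When nSyb-Gal4 drives a hairpin, phospho-AMPK in young adult male heads climbs to roughly two or three times the driver-only level, even if the hairpin matches no fly gene. In that design, you need a driven non-targeting hairpin in the denominator to account for it.

These flies carry no driver and no hairpin, so that factor is absent. Their backgrounds are identical, so the baseline cancels too. This leaves:

Mutation effect = (phospho-AMPK/tubulin in mutant) ÷ (phospho-AMPK/tubulin in isogenic stock).

Rear both stocks together, collect independent batches of age-matched heads, and run both genotypes on each gel. Calculate the ratio with its confidence interval. If the doubling holds across replicates, report that the deletion raises head phospho-AMPK, with the isogenic stock as your control.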